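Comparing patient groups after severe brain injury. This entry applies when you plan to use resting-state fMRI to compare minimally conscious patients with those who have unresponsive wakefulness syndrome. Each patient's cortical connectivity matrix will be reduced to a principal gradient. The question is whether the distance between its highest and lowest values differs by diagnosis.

The customary single run with BrainSpace's MATLAB defaults cannot show whether a null result depends on the settings. In coarsely parcellated macaques, a cosine kernel or higher density separates more anaesthetic conditions from wakefulness. That pattern has not been established in patients, so check it.

1. Record the primary analysis first, so that significance cannot steer your choice.
2. Run the defaults (normalized angle, 10% density, alpha 0.5), cosine at 10%, and normalized angle at 50% and 90%. These are the changes that matter in macaques.
3. Repeat the defaults with alpha 0.1 and 0.9, because alpha's lack of influence on the macaque conclusions may not extend to brain injury.
4. Divide each group difference by that setting's scan-to-scan standard deviation, because similar effects can land on opposite sides of a significance threshold.
5. Inspect motion and graph connectedness, since cosine range might partly reflect a nearly fragmented graph.
6. Report every variant, so that readers can see any dependence on the pipeline.

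Prespecify an alternative for the next cohort only if its effects are consistently larger, with the same sign, in low-motion, well-connected scans. For this cohort, keep the recorded primary analysis.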